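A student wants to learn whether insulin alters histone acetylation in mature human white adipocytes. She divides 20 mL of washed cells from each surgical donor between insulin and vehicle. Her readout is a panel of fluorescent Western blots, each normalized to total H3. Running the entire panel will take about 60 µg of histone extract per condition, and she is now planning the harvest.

**1. Which step matters most?**

She should homogenize the drained, intact cells directly in 0.33 M H₂SO₄, using five Dounce strokes. One volume of acid per volume of cells is a reasonable first guess. The customary route through purified nuclei may deliver only a third to a half as much protein, leaving her panel unfinished.

**2. How does she get rid of the fat and unwanted protein?**

The oil floats after 10 minutes at 250 × g and can be pipetted away. She remixes the pellet with the watery phase and rotates them for 2 hours at 4°C. Adipocytes have scant cytoplasm, and most nonbasic proteins are insoluble in acid, so a cold 60-minute spin at 100,000 × g leaves a histone-rich supernatant. She precipitates this with 25% trichloroacetic acid.

**3. How will she know that it worked?**

Each condition should supply around 100 µg. Because the procedure has had little independent validation, she should blot extract beside whole cells, matching cell equivalents rather than protein mass. Nearly all the H3 should be recovered.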